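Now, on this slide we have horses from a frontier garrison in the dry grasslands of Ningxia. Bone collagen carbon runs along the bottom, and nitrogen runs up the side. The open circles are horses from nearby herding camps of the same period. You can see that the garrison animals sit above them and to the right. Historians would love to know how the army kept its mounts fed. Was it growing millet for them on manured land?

Before you say yes, think about the weeds. In country like this, wild C4 herbs can have higher δ15N than the C3 herbs right beside them. A horse that eats more of them moves up and to the right with no farmer involved.

So take that plant offset, multiply it by the difference in C4 fraction, which you get from carbon, and subtract the product from your nitrogen gap. If the forages differ in nitrogen content, use the share of nitrogen that C4 plants supply. Without local unmanured plants to measure, start at 2.3 per mil. Thirty percentage points more C4 then buys you about 0.7 per mil for free.

Try one to five, because species matter, and try zero and below. Keep your errors on diet and group means, too. If nothing clearly remains, wild grazing is enough, though millet is still possible. If something does, manure competes with dry pasture, dung-rich pasture and physiology.

Labs disagree about how widely this holds, so check. The slope of δ15N against C4 fraction in contemporary wild grazers estimates your offset, and charred millet shows you the crop.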